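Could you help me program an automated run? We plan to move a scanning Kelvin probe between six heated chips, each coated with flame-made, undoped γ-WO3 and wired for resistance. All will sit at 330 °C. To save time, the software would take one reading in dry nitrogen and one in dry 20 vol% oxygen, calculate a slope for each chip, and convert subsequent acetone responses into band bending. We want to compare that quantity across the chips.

Replace the two-point routine first. Two readings always define a line, but flame-made, undoped γ-WO3 has a non-monotonic relation between resistance and work function across that oxygen range. Your software would conceal the turn and return six slopes with no claim to measure band bending. Moving the probe between chips does nothing to remove this risk.

Program dry oxygen levels of 20, 10, 5, 2 and 0%, followed by the same levels in reverse. At each, wait until both channels are steady on every chip. Allow an oxygen calibration only where ln R against φ is straight and the two directions coincide. Have the software leave non-monotonic series unfitted.

Next, dose acetone up to 50 ppm in dry air without changing the oxygen fraction. This gives a log-linear relation on your material. For each chip with a straight plot and shifts comfortably larger than the scanning probe's noise, fit ln(R/R_air) = Δφ/(mkT), using its own dry-air baselines and kT = 0.052 eV.

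Affinity or bulk changes can contribute even to a straight plot, so name the output column "apparent m" and compare the chips on that.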